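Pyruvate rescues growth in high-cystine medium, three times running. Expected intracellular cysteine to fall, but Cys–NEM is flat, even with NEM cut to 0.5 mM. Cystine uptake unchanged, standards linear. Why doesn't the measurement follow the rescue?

Your assay is probably counting cysteine that pyruvate has sequestered. The two form a reversible thiazolidine, and even 0.5 mM NEM pulls it apart by trapping free thiol, so free cysteine can fall while Cys–NEM stays flat.

Extract in cold 80% methanol without NEM and promptly look for the adduct at m/z 190.018 in negative mode, using cysteine plus pyruvate as a reference. Labelled pyruvate in the solvent reveals adduct formed during handling.

In those extracts, measure the stable conjugates cysteine forms with triose phosphates (both m/z 192.034), against standards made from cysteine and each triose phosphate. Lower conjugates with more adduct indicate sequestration. They are relative surrogates, tested in few cell lines, so check that they track medium cystine and that pyruvate doesn't shift triose phosphates or conjugate export.

If there is little adduct, pyruvate may be acting downstream by scavenging peroxide or regenerating NAD+. Rescue by catalase would suggest the former, and rescue by LbNOX expression the latter.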